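Dear student,

A proliferation screen is meant to find T cell receptors that can direct an attack on a tumour. It rewards cells for dividing, though, and some capable killers hardly divide, perhaps because tumours give too little supporting stimulation. Immunologists can rescue these by also screening against spleen cells and keeping hits from either screen.

What travels beyond immunology is that a candidate can have the talent you want and still fail an audition that requires another. Keep that in mind for your project.

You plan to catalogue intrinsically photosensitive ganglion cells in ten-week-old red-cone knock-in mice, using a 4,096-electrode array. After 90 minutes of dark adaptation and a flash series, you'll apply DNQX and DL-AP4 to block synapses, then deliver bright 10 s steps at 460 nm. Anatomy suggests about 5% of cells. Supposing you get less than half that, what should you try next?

I wouldn't start by blaming your dissection. Melanopsin input is your counterpart of killing, and firing with synapses silenced is your counterpart of dividing. Weakly photosensitive cells probably need synaptic drive before their melanopsin shows in spikes. Your protocol can thus find only about a third of the putative population, probably mostly M1, leaving the rest catalogued as ordinary cells.

On the next retina, begin without drugs. Interleave ten 10 s steps each of two cone-matched spectra, one strong and one weak for melanopsin, making sure that even the weaker saturates rods. Pass units whose late firing is higher for the strong spectrum (p < 0.0025), provided that onset firing doesn't rise equivalently. Then run blockade as planned.

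Other groups have had mixed results, so measure your own gain and repeat both tests in melanopsin knockouts to gauge false positives. Don't be alarmed if your two lists have almost no cells in common, and enter a unit as putatively photosensitive if it appears on either.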